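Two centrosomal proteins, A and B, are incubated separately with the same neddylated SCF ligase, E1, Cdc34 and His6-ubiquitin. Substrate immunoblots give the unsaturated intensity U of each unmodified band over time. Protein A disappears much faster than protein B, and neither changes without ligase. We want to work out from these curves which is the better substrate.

Modification empties the unmodified band, so conversion equals 1 − U(t)/U(0). Write its initial slope as k × f, where k is the rate with untagged ubiquitin and f is the tag's effect. The measured ratio is then (kA/kB) × (fA/fB).

Sharing reagents does not cancel f, because His6 can hinder B while sparing A. Replication cannot remove it either. Therefore, rerun both proteins with equal concentrations of tagged and untagged ubiquitin, otherwise identically. Rank by the untagged slopes. Each tagged-to-untagged ratio estimates f, which existing evidence is too slight to predict.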